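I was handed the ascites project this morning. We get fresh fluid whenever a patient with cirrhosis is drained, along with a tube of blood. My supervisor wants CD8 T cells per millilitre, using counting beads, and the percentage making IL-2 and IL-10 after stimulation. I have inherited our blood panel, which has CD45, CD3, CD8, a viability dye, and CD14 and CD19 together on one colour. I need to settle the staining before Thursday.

That shared colour assumes no T cell carries CD14. In ascites, as in liver, some CD8 T cells do, apparently picking it up from myeloid neighbours. I could lose around a quarter of my count, including particularly good cytokine producers, and the loss would vary by patient. Beads cannot correct that.

So CD14 gets a clean detector to itself. I will block Fc receptors and gate lymphocyte scatter, tight singlets, live, CD45-positive, CD19-negative, CD3-positive and CD8-positive cells. That gives my count, with macrophages already removed by scatter and CD3. Then I can split on CD14 using a fluorescence-minus-one tube.

I need the positive fraction, f, before culture, which can inflate it. With response rates p for positive cells and q for negative cells, my total is fp + (1 − f)q. I should show unstimulated wells too, since subtraction hides constitutive production.

Could they be doublets? Their size, CD45 and T-cell receptor staining should match the other CD8 cells, and blood should contain hardly any. Other labs' findings are mixed, so I will check f in every drain.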